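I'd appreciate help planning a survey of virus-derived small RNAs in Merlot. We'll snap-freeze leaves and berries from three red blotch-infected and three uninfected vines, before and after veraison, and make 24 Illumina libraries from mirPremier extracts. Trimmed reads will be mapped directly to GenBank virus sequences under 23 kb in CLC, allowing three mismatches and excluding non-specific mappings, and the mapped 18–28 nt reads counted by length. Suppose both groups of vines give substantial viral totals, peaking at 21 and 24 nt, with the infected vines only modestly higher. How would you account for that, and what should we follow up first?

Grapevine's own small RNAs also peak at 21 and 24 nt, so those lengths can't establish viral origin. Freezing should preserve them, and although berry polyphenols and column binding can bias recovery, neither creates viral sequence. Your extracts will be mostly host RNA, which makes the mapping step critical.

Three mismatches let a 21-mer match about 38,000 sequences out of 4.4 trillion. Against roughly 100 million distinct reference positions, that approaches one chance hit per read. Shorter reads match much more easily, and even 24-mers would hit at roughly a few percent. With genuine viral reads often a small minority, this background could easily dominate both groups.

Excluding non-specific mappings makes matters worse. GenBank holds many nearly identical red blotch isolates, so real viral reads will often map equally well to several and be discarded, while a host read with one accidental hit survives. That compresses the difference between groups.

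Your controls could also carry real passengers, since hop stunt viroid, grapevine yellow speckle viroid and rupestris stem pitting-associated virus are common. These may contribute, but should give dense, near-exact coverage of a few plausible genomes, whereas host matches form isolated stacks on unrelated viruses.

I would read those totals as mostly misassigned grapevine RNA, perhaps with some shared viroid or virus signal and a red blotch increment. Follow up by reanalysing the reads first. Remove matches to the grapevine nuclear and organellar genomes, rRNA and tRNA, then map the remainder with zero or one mismatch to a nonredundant virus and viroid set, retaining multimappers within a species. Inspect coverage on both strands for each genome. I expect the totals to fall sharply and red blotch reads to separate the groups clearly. Only agents that retain broad coverage merit PCR or RT-PCR follow-up.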